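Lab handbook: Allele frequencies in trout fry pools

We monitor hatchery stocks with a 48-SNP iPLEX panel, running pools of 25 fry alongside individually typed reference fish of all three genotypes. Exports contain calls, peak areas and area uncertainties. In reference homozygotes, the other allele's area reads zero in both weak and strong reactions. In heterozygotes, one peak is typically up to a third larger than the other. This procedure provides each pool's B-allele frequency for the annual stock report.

The standard raw area ratio, corrected for heterozygote imbalance, falls short when absent alleles receive spurious area and homozygotes drift inward. That calls for subtracting each peak's uncertainty and calibrating against all three genotype means. Here, absent alleles read zero at every intensity, so homozygotes already sit at 0 and 1 and the standard calculation applies.

1. Use signal strength and uncertainties to flag failed reactions, but keep the areas unchanged. There is no homozygote scatter to remove, and subtraction could erase a rare allele's weak peak.

2. For each SNP, calculate k as the mean of area_A/area_B in reference heterozygotes. They carry equal copies of both alleles, so k measures the unequal response.

3. Report each pool's frequency as f = k × area_B/(area_A + k × area_B). This corrects the imbalance while preserving the endpoints.

4. Compare an occasional pool with its individually genotyped members, because unequal DNA input can still distort frequencies.

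5. Review the reference homozygotes on every run, since this procedure depends on their staying at the endpoints.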